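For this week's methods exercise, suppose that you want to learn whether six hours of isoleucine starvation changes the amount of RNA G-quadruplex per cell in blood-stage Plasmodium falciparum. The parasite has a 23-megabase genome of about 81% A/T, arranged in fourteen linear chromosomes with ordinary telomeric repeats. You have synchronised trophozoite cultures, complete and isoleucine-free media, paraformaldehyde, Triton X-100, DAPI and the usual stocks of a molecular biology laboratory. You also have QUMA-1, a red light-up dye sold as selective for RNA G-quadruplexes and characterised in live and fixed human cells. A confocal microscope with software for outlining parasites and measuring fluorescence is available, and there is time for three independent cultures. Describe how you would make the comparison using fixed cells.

The straightforward version is to stain fed and starved parasites and compare their red fluorescence. Suppose the starved ones are dimmer. Would that have to mean fewer RNA quadruplexes?

Selectivity established in human cells need not transfer. This genome is extremely A/T-rich, and many cationic dyes bind such DNA, so even weak off-target binding could dominate where real targets are scarce. The telomeres could contribute DNA quadruplexes, although twenty-eight ends per genome seem a smaller concern than millions of A/T pairs. Abundant ribosomal RNA is another possible source.

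That matters because isoleucine withdrawal is known to slow this parasite's development. Fed trophozoites will keep growing and begin replicating DNA while starved ones lag. A dye reporting ordinary nucleic acid would therefore give a convincing, reproducible decrease. Synchronisation only matches the starting point, and dividing by DAPI would change the question without identifying the signal. Haemozoin could affect the optics, but it is visible and unstained cells would show its background, so it worries me less.

Can we separate the explanations? Overlap with DAPI is only suggestive in such small cells. Nuclease digestion distinguishes RNA from DNA, but loss with RNase would occur for any RNA, so we also need evidence of structure. Potassium supports quadruplex folding much better than lithium does, while ordinary duplexes care relatively little.

I would split each of the three cultures into the two media for six hours, fix with paraformaldehyde and permeabilise with Triton. Aliquots from both conditions would receive RNase, DNase or matching buffer, with loss of DAPI staining confirming DNA digestion. Further aliquots would be equilibrated and stained in potassium or lithium buffer. Then I would measure background-subtracted, integrated fluorescence through whole parasites, treating cultures as the replicates.

I consider off-target staining a serious risk, though unproven. I would report a quadruplex change per cell, possibly secondary to slowed growth, only if the difference disappears with RNase, survives DNase and weakens in lithium. Otherwise, the result is just a change in QUMA-1 staining.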